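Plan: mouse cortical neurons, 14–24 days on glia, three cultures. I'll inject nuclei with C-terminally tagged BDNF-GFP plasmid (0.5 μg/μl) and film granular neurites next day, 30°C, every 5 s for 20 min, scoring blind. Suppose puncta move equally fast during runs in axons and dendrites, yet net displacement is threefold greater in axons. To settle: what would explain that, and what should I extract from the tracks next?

Net displacement depends on run speed, the fraction of time spent moving, and the balance of directions. At a rough run speed of 1 µm/s, a punctum moving half the time travels 600 µm in 20 minutes. An 80:20 directional split yields 360 µm net, whereas 60:40 yields 120 µm, so a modest change in bias produces a threefold difference. Axonal microtubules are almost uniformly plus-end-out, while dendritic ones have mixed polarity, making such a change plausible.

Tagging and overexpression could saturate sorting and put BDNF where little native protein resides. However, granular fluorescence is consistent with vesicular packaging, and the comparison concerns how those carriers move. Missorting would have to populate one compartment largely with a different kind of carrier to explain the result. That is less likely than a transport difference, although the films cannot establish native BDNF abundance.

Sampling also matters. Puncta advance roughly 5 µm per frame, so runs lasting tens of seconds are resolved, but brief reversals can resemble pauses. A fast punctum can cross a 100 µm field in under two minutes, so displacement should be compared over matched intervals. Leaving the field would tend to understate the axonal advantage.

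The likeliest explanation is more persistent, directionally biased transport in axons, with more reversals and possibly more pausing in dendrites. Next, extract anterograde and retrograde run lengths, reversal frequency, pause frequency and duration, and net displacement divided by path length. Then check whether run speed multiplied by the difference between anterograde and retrograde time fractions reproduces the threefold gap.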